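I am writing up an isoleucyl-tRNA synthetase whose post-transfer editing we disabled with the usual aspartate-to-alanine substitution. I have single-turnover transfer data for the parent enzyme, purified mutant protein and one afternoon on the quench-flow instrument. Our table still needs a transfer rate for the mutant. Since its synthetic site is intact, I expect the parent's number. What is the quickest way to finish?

Entering the parent's number could overstate the rate severalfold. This substitution can slow both overall aminoacylation and the transfer step, even from a distant domain. The *E. coli* mutant keeps its transfer rate, but you cannot count on that elsewhere.

If yours is a eukaryote-like bacterial enzyme, expect about a third of the parent's rate. Otherwise, allow for anything between no change and a fivefold drop. Slower transfer is established in only one orthologue, so these guesses are for planning, and the table needs a measurement. A steady-state assay will not supply it, because product release may limit turnover.

Begin the afternoon by mixing preformed enzyme-adenylate with limiting labelled tRNA. Stop one reaction at a time t equal to three parental half-lives, and another at forty half-lives. Their background-corrected product ratio, f, gives a provisional k = −ln(1 − f)/t. Spread five more points from a quarter of the mutant's half-life to four half-lives, doubling the time at each step. Fit a single exponential with an offset, confirm the plateau, and double the enzyme to make sure binding does not set the rate.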